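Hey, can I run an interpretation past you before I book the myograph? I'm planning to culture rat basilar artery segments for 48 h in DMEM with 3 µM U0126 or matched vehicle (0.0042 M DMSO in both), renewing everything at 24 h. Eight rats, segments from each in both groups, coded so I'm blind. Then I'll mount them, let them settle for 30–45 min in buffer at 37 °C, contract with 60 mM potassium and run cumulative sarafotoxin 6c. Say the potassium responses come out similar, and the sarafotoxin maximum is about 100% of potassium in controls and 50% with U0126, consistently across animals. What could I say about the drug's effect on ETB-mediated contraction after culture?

Fresh basilar arteries contract little to sarafotoxin 6c, a selective ETB agonist, so a control maximum equal to the potassium response fits the familiar gain in contractile ETB function during culture. The question is whether halving that response could have a less specific explanation.

One possibility is that two days of treatment weakens the muscle generally. Damage sufficient to halve contraction should also reduce the potassium response, and that response is similar between groups. This also means the ratio has not fallen because its denominator grew. The DMSO is only about 0.03% and is matched, so it cannot reasonably explain the difference.

Another is that residual U0126 inhibits contraction acutely in the myograph. However, 3 µM is a modest concentration, inhibition is reversible, and a thin arterial wall spends 30–45 minutes in a vastly larger volume of drug-free buffer, followed by the potassium challenge and its washes. Even if a few percent of the exposure remained, that would be roughly 0.1 µM, which is unlikely to halve the maximal contraction of intact tissue.

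The result would support saying that 3 µM U0126 during 48 hours of culture reduced the subsequent maximal ETB-mediated contraction by about half relative to vehicle, while preserving depolarisation-induced contraction. This is consistent with MEK/ERK signalling contributing to the culture-induced increase in ETB responsiveness. It would not establish that receptor number was halved, since force also depends on receptor coupling, and that claim would need an expression measurement. For the functional question being asked, the design is sound and the myograph can be booked.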